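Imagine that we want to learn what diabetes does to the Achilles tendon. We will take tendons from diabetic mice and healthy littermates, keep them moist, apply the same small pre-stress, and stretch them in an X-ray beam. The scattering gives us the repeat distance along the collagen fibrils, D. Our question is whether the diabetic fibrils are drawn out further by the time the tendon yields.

Most of you would calculate the change in D divided by its starting value. Try that on two imaginary fibrils. One goes from 67 to 69 nanometres, about three percent. The other goes from 65 to 69, about six percent. You have twice the strain and exactly the same final period.

Starting periods really can differ that much. Rat-tail tendon treated in vitro with 30 millimolar methylglyoxal starts one to two nanometres short. That dose is far above anything physiological, and whether diabetic tendon shifts at all is an open question. For our mice, then, we begin with a check.

Take the first frame from every tendon and compare the groups at the same pre-stress and hydration. Is the difference within your precision, or small next to the healthy fibrils' extension to yield? Then use ordinary strain.

If it is bigger, first try comparing absolute D at tissue yield, found with a 0.2 percent strain offset. Show where each group starts and where it finishes, along with strain and stress, and let the nanometres decide which reaches the longer period.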